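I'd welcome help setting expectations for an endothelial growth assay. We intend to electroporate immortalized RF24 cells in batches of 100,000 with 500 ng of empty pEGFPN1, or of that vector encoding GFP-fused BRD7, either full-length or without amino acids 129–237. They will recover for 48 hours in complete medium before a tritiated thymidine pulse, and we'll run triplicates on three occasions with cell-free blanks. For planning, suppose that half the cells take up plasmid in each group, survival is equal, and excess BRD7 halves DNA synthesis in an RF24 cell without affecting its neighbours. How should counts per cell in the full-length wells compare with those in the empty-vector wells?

Thymidine incorporation averages over the whole well, including cells that received no plasmid. In the full-length wells, half the cells incorporate at the normal rate and half at 50% of it, giving 0.5 × 1 + 0.5 × 0.5 = 0.75 of the control value. Electroporation stress and GFP expression are shared with the empty-vector wells, and you have assumed equal survival, so these should largely cancel.

The point worth checking is whether the mixture stays at half and half for 48 hours, because the inhibited cells will also divide more slowly. Suppose that, allowing for recovery and the delay before BRD7 accumulates, unaffected cells complete one doubling while the effect is operating. Expressing cells would increase about 1.4-fold and end up as roughly 41% of the population, making the ratio about 0.79. Even two full doublings would only bring it to about 0.83. That drift weakens the effect slightly without changing the basic expectation.

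These figures apply to blank-subtracted counts divided by the number of cells present at the pulse, so take that number from parallel wells. A difference of this size is modest, and it is best assessed against each occasion's own control, treating the three occasions as your independent replicates.

Plan on counts per cell in the full-length wells being roughly 75–80% of those in the empty-vector wells, a reduction of about a fifth to a quarter.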